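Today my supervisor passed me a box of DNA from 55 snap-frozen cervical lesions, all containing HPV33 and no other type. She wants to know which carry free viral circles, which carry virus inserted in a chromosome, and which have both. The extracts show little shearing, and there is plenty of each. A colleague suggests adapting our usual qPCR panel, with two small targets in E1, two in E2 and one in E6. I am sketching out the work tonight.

Four targets sound thorough until I draw them on the map. At about 100 bases apiece, they watch some 400 bases of a region around 6 kb long. Any break or deletion that spares them leaves all four ratios normal, and nothing watches L2 or L1 at all. I want a break anywhere from E1 to L1 to separate some pair of primers.

So the design comes first. I'll lay five HPV33-specific amplicons, each around 1–2 kb, across E1, E2, E4/E5, L2 and L1, closing the gaps as far as possible. Each gets a hydrolysis probe. A sixth, matched in length, covers the usually retained E6/E7 region. Keeping our short reference would make sheared DNA look disrupted.

These are long products for qPCR, so I'll extend the elongation time and establish efficiency before using any lesion DNA. Every assay gets separate wells and its own dilution series. I'll also take intact control DNA through the same handling several times.

The score is R = minimum of (tile copies ÷ E6/E7 copies). If one tile were absent and four were normal, the mean would be 0.8, while the minimum would correctly be zero. Under 0.1 I'll write integrated, from 0.1 to 0.9 mixed, and over 0.9 presumed episomal. I can't assume those boundaries suit my new assays, and the top one comes down if my intact controls score below it.

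I also need a single-copy human gene. Doubling the E6/E7 count and dividing by that gene's count gives viral copies per cell. From about 40 upward, I'll mark negatives as uncertain, since episomes may swamp the loss.

Finally, I'll have junctions sequenced in several lesions to see whether they match the low tiles. A blank ligation-mediated PCR earns another attempt with fresh DNA and a second enzyme. My supervisor should also hear that complete tandem inserts can escape detection, episomes with deletions can imitate integration, and a negative call cannot exclude precancer.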